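How can a perfectly repeatable measurement give too large an answer? Feed a maize leaf carbon-13 dioxide and wait for the labelling of malate, a carbon carrier, to level off. That plateau exaggerates the malate engaged in photosynthesis, probably because malate with other jobs gradually acquires label as well.

Now heat polyamine-coated nanotubes in oxygen and call the lost mass coating. You get too much, even after subtracting a run with bare tubes, probably because coated tubes themselves burn early. The mechanisms differ, but each total contains a contribution that nobody meant to count.

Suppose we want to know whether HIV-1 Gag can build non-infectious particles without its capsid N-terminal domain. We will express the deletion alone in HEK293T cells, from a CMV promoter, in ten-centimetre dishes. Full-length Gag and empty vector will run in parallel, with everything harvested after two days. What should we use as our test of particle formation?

Many of you will suggest filtering the medium, spinning it through sucrose and looking for Gag. Notice that this counts everything that comes down. Particles are our photosynthetic malate, our coating, and any Gag sedimenting in another form is the surplus. Empty vector cannot reveal that surplus, any more than bare tubes could, because it arises only when Gag is present. We would risk crediting the mutant with an ability it lacks.

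And this mutant can give you a handsome band, even with Coomassie, while forming no recognisable particles. Aggregated Gag probably escapes on pieces of membrane, though we have little evidence on how widespread this is.

So use electron microscopy. Fix cells at harvest, cut thin sections, and survey the surface, cytoplasm and extracellular space across independent transfections. Full-length Gag should show you dense shells about 100 nm across. If the mutant offers a band but only broad membrane patches, image the pellet too. You may call the domain dispensable only when you find particles made without it.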